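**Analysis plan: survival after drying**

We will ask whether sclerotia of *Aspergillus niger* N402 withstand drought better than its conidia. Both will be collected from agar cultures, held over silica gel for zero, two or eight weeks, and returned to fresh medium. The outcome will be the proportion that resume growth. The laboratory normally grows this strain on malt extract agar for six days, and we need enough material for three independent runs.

**Source of material.** Sclerotia will come from dedicated plates of malt extract agar containing 10 mL Triton X-100 per litre. N402 produces them all around its colonies on this medium, whereas our routine six-day cultures would leave the sclerotium group without material. We will not substitute minimal or complete medium, where practical experience is that 1% Triton fails.

**Culture.** We will spread 100 µL of a suspension of 500 conidia/mL on each 9 cm plate, giving about 50, and incubate at 30°C under consistent lighting. Matching detergent-free plates will supply the conidia. We will inspect by stereomicroscope on day 6 and harvest both materials on day 14, allowing for late formation.

**Yield.** Because induction varies between experiments, each run will record sclerotia per well-separated colony before the harvest is divided among drying times.

**Comparison.** For each material, survival will be the proportion growing after drying divided by the proportion growing at week zero. We will compare these ratios within runs and report them as the survival of Triton-induced sclerotia and of conidia from plain agar.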